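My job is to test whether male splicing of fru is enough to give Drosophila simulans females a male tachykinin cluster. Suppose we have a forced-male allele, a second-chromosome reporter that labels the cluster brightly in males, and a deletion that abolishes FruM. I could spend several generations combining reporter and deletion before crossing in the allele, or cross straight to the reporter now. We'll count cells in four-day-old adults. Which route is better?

Anyone working outside melanogaster would wonder whether the reporter functions, but its bright labeling of males answers that.

Both routes supply one copy of the instructive allele, and they differ in what sits across from it. That makes them look interchangeable, although a phenotype belongs to the pair of alleles. When a sufficiency test uses a pairing that works only partly, the gene seems less capable than it is.

In melanogaster, fru^M over wild type specifies the Tk-GAL4 neurons incompletely, whereas fru^M over the fru^4-40 deficiency gives females the male number. My quick route corresponds to the first of these. With the mechanism unknown, I can only suspect that simulans behaves likewise. If it does, I'd count too few cells and wrongly decide that this species needs something besides FruM.

I'll take the longer route, since equal numbers of FruM-producing copies don't guarantee equal results. Forced-male over deletion will be my test of sufficiency, and forced-male over wild type will be a separate group. I'll also need females without the engineered allele and three kinds of male: wild type, deletion over wild type, and forced-male over deletion. Labeling tools must stay outside fru, given that the melanogaster fru^FLP knock-in is hypomorphic. I'll record cells per hemibrain, including weakly labeled ones, and compare complete genotypes by ANOVA with Tukey's test. If the partner allele matters here too, counts should rise over the deletion. Only if those females also fall short will I pursue doublesex.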